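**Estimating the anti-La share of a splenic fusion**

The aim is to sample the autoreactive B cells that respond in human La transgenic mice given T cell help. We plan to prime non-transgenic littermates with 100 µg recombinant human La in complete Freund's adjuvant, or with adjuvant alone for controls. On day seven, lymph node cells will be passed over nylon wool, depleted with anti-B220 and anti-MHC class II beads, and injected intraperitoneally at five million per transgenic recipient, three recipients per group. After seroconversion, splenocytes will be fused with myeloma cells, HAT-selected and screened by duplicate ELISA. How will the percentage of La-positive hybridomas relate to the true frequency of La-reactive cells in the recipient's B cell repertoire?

A fusion samples the spleen very unevenly. Only a tiny fraction of splenocytes, roughly one in ten thousand to one in a million, yields a stable hybrid. Recently activated, dividing B cells and plasmablasts are strongly favoured, while resting B cells, which make up most of the repertoire, contribute little. HAT selection removes unfused myeloma cells, and the ELISA then identifies hybrids secreting enough antibody of sufficient affinity to register.

In these recipients, La-primed T cells help the B cells that capture and present the transgenic La protein. Those cells multiply and enter the state that fuses best. La-reactive cells are therefore enriched twice, first by clonal expansion and again by fusion.

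Could the hybridomas instead come from B cells carried over from the immunized donors? These would have to escape nylon wool and depletion against two separate markers, travel from the peritoneum to the spleen, and still be dividing at fusion. At a rough residual level of 0.1%, the inoculum would contain 5,000 B cells, of which only a small minority would recognise La and fewer would engraft, against tens of millions of resident splenic B cells. Plasma cells can escape the beads more easily, but they do not divide and they fuse poorly. Carryover is thus an unlikely source, and the hybridomas can reasonably be assigned to the recipient.

**The percentage of La-positive hybridomas will greatly overestimate the frequency of La-reactive cells in the repertoire, probably by orders of magnitude.** For illustration, 20 positives among 400 hybridomas would mean that about 5% of the activated, fusible cells recognised La, although their share of all splenic B cells would be far smaller. Recipients of adjuvant-only cells should yield few or no positives, and that contrast shows that La-specific help recruited autoreactive B cells into a response.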